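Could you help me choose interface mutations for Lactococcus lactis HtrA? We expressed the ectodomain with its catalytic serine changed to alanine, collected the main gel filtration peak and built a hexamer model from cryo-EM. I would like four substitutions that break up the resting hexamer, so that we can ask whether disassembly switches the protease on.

First find out whether the active enzyme has a resting hexamer to break. The Ser→Ala substitution can turn a monomeric HtrA ectodomain into a mostly hexameric preparation, complete with a convincing map. Evidence for this is limited to one enzyme, so test yours.

1. Restore the serine, leaving the tag and boundaries alone.
2. Purify both versions natively and save all peaks.
3. Check that the wild type is full length by SDS-PAGE and digests β-casein at 37°C, with each protein at 10 µM.
4. Compare the versions without substrate on a calibrated sizing column at 10, 50 and 200 µM. Divide apparent mass by sequence mass, and resolve unclear ratios by light scattering.

Let the wild type decide the project. Refolding the mutant to remove peptides cannot do that, because the alanine remains.

If the wild type is hexameric, choose contacts from your model and mutate them in the active background. If it is monomeric, as Gram-positive ectodomains can be, ask instead whether substrate drives assembly. Your hexamer might still matter during catalysis or at the membrane.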